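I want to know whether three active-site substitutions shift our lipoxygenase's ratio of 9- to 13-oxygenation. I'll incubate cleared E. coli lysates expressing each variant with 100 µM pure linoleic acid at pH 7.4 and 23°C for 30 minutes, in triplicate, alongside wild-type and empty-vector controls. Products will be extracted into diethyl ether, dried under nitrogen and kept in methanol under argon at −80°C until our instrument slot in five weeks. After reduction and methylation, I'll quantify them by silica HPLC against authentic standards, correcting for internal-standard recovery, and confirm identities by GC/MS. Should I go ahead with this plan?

The result I could most easily misread is a drift toward equal amounts of 9- and 13-product. A substitution that loosens positional control would do that, but so would a nearly dead enzyme whose small output is diluted by autoxidation. My empty-vector lysates go through the same incubation and workup, and recovery-corrected amounts will show whether each variant stands well above that background. Free-radical oxidation, including any caused by a variant leaking intermediates, should also produce trans,trans isomers that silica HPLC separates from the usual cis,trans products. Chiral analysis would add little unless those traces proved ambiguous.

Five weeks as unreduced hydroperoxides raises the possibility of rearrangement between positions, which would also flatten the ratio. That chemistry needs radical initiation, though, and should be very slow in extracted material held in methanol under argon at −80°C. The wild-type samples stored alongside would expose appreciable scrambling through lost specificity and the same trans,trans peaks. I'm fairly confident that reducing before storage would not change the answer.

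Selective loss in the lysate seems unlikely too. E. coli should lack the specialized enzymes that consume one hydroperoxide isomer in plants, and any simple reduction to hydroxides is harmless because I reduce everything anyway. Unequal expression should mainly change yield, leaving the ratio intact while product remains well above background. Substrate orientation can depend on pH and concentration, but both are fixed across the comparison, so my conclusion will apply to these conditions. The two positional isomers should extract and methylate almost identically, and authentic standards with GC/MS guard against assigning a lysate contaminant as product.

I'll go ahead as written. The controls and separation already included should let me distinguish a real change in positional specificity from background oxidation or damage during storage.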